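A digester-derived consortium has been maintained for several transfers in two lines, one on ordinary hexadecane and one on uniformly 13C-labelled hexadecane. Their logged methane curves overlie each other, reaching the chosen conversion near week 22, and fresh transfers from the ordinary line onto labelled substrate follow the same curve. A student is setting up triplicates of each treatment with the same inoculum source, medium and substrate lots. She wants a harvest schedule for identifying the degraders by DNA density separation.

Methane and new DNA both arise as cells consume the alkane. The fraction consumed therefore indicates both the community's growth stage and its opportunity to incorporate label, and two gradients are comparable when that fraction is equal.

Write it as C(t) = [M(t) − B(t)] / (12.25N), where M is the bottle's methane, B is methane without substrate, and N is hexadecane added, all in moles. A single harvest time t is justified when C(t) is the same for both treatments.

That equality can fail because some methanogenic cultures degrade fully labelled hexadecane weeks late, which unlabelled records cannot reveal. With only those records, she would have to follow each treatment to the target, or schedule labelled harvests later and further apart.

Her logs, however, already include labelled growth under these conditions, and the curves coincide. Equal time therefore gives equal conversion, and staggering would give up replication for nothing. She should harvest all six bottles at week 22, record their methane as usual, and identify taxa enriched in the heavy fractions relative to the controls.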